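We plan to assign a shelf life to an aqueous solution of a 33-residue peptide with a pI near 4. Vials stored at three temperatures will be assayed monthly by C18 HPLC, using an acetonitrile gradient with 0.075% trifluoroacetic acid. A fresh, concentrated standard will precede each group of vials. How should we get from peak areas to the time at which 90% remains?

Start with what reaches the detector. A peptide of this description reportedly carries over from concentrated injections, so write the area as A = kC + R, where k is the response factor, C the concentration and R the area left over from earlier injections.

The apparent concentration is then C + R/k. Following a strong standard, an aged vial can read high and cross the 90% limit late. A stronger gradient cannot be assumed to make R zero, since the carry-over is reported even at 98% acetonitrile.

Setting C to zero exposes R, which means running blanks. Before using any protamine, obtain a clean blank and inject the highest standard, then water. Follow with 75 µg/mL protamine alone, which might release more peptide. Once both blanks run clean, repeat with the standard spiked to 75 µg/mL protamine, one workable way to reduce R.

Spiking could also change k, so standards and samples must match. If it makes evident carry-over negligible or increases the standard's area, with clear solutions and resolved peaks, spike everything and confirm recovery in one aged vial. Otherwise, try needle washes and fit the shelf life only to injections preceded by clean blanks.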